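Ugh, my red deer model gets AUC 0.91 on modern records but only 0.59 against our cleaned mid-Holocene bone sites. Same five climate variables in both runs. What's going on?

My best bet is that the two scores measure different things. Spatial autocorrelation inflates modern AUC, while bone sites without red deer are unreliable absences, since hunting, preservation and sample size decide what turns up. Rerun the modern test with spatial blocks, and score fossil presences against background drawn from comparable bone sites. If the modern score collapses, simplify the model.

Next, modern deer occupy a range trimmed by people, so the model may reject climates they once used. Map the bone presences it misses. If they cluster in now-farmed lowlands, add historical records and refit.

If cleaning meant dropping species-poor sites, it may have lowered AUC by removing easy absences in areas predicted unsuitable. Rescore with them restored to check, though I wouldn't expect that to close the gap.

Finally, check that the palaeoclimate layers share your modern units and baseline, and try a second climate model. If deer occur at nearly every site, AUC has little to discriminate, so report omission rate instead.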